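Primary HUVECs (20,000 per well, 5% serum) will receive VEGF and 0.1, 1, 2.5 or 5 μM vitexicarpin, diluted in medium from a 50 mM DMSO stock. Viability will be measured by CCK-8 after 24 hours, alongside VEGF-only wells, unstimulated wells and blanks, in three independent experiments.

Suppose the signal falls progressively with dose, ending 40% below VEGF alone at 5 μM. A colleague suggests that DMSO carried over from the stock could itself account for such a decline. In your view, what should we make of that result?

Let's start with what CCK-8 measures. Cellular dehydrogenase activity reduces WST-8 to an orange dye, so our signal reflects both the number of living cells and their metabolism. Enough DMSO could lower either, and because it rises with drug dose, it could mimic a dose response.

How much do we carry over? Going from 50 mM to 5 μM is a 10,000-fold dilution, leaving 0.01% DMSO at the top dose. HUVECs generally tolerate 0.1%, and a 40% loss in a day would take roughly 1% or more. If vitexicarpin were inert, we would expect an essentially flat line at the VEGF-only level.

Could the compound affect the dye directly? Some flavonoids reduce tetrazolium salts, but that should be slight at 5 μM, and it would add colour, hiding inhibition rather than creating it.

We should therefore read this as a real, dose-dependent effect of vitexicarpin, with viable-cell metabolic signal 40% lower at 5 μM. A 0.01% DMSO control would document the point, but solvent is not a credible explanation. The unstimulated wells will show how the drop compares with the gain from VEGF, although CCK-8 alone cannot separate slower proliferation, cell death and reduced metabolism.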